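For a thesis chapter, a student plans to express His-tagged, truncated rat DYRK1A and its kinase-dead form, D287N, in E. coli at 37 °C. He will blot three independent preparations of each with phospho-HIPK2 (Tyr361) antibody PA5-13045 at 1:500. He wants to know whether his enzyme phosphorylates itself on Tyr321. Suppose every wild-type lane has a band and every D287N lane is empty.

**Question 1. What could he conclude from that pattern?**

He could conclude that the kinase autophosphorylates on tyrosine and therefore folded into an active form. He could not say which tyrosine produces the band. D287N fails to phosphorylate itself anywhere, so its lane would be empty whether the antibody bound Tyr321 or another autophosphorylated residue. In fact, under these conditions the antibody still detects DYRK1A-Y321F, whose phenylalanine at position 321 cannot take a phosphate. Three preparations show that his pattern is reproducible, but each has the same blind spot.

**Question 2. What must he do before attributing the band to a residue, and how should he read the outcome?**

He must make Y321F in his own expression system and run equal amounts of wild type, D287N and Y321F next to one another. The deciding comparison is Y321F against D287N. Signal above that background, which he should expect here, means that he treats the antibody as not site-specific. Were the Y321F lane empty, he would need to show that the mutant still autophosphorylates elsewhere before taking it as support for specificity. Altering the activation loop can weaken a kinase, and that alone could remove a band.

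**Question 3. If Y321F gives a band, can he subtract it from wild type to obtain the Tyr321 signal?**

No. Subtraction assumes that both proteins carry the same off-site signal. The antibody probably recognizes other autophosphorylated tyrosines, but the mutation might be what sends phosphate to them, in which case the wild-type band could still be almost entirely Tyr321. The mutant lane therefore does not give the off-site share in wild type. He should show all three lanes without subtraction and title the figure "Tyrosine autophosphorylation of recombinant DYRK1A".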